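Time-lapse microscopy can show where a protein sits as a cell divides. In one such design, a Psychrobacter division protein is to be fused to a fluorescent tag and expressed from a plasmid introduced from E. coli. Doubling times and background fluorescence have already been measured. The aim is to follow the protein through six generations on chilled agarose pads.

Without replication, n plasmid copies dilute to an average of n/2^g per cell after g generations. Delivery alone therefore cannot establish a fluorescent line. Even broad-host-range pBBR1MCS-2 can meet this fate in Psychrobacter, although it works in at least one strain and laboratories' results vary.

A native Psychrobacter plasmid's replication gene, promoter and origin can supply the missing copying. Unless you have a proven vector, choose a shuttle containing that module. Introduce it empty into your imaging strain, recover it intact, and measure the fraction still resistant after six unselected generations. Build the fusion afterward.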